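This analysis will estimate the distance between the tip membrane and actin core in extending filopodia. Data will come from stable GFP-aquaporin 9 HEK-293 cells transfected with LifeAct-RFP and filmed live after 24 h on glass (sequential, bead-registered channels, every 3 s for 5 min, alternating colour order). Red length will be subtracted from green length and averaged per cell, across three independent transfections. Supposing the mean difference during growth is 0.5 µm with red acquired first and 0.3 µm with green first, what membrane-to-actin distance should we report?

Your two values differ in the direction expected from growth between exposures. When red comes first, the filopodium extends a little before the green image is taken, which inflates the gap. When green comes first, the actin advances before the red image, which shrinks it. With similar delays and growth speeds in both orders, these errors are equal and opposite, giving a gap of 0.4 µm and a motion contribution of 0.1 µm. That would correspond, for example, to a plausible growth rate of 0.1 µm/s over a one-second delay. Motion alone would have given values of opposite sign.

I would also consider whether LifeAct creates the gap by missing new filaments or disturbing their assembly. It is a small, diffusible probe that exchanges on actin in well under a second, whereas leaving 0.4 µm unlabelled at that speed would take a lag of roughly four seconds. High expression can alter actin dynamics, but you are measuring filopodia that are still extending, and nothing here suggests a disturbance large enough to separate the core from the membrane. It is an unlikely explanation for the gap.

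Endpoint detection also matters, because a bright membrane tip and a dimmer, tapering actin bundle cross an intensity threshold differently. With reasonable signal, I would roughly expect that to shift the estimate by 0.1 µm or so, which limits its accuracy without accounting for the whole distance. Your bead registration already handles chromatic displacement.

Report a mean distance of about 0.4 µm between the tip membrane and the LifeAct-labelled actin core during extension. Measure both lengths from the same base point, weight the two colour orders equally within each cell, and give the 0.5 and 0.3 µm values alongside to show the timing offset that averaging removes.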